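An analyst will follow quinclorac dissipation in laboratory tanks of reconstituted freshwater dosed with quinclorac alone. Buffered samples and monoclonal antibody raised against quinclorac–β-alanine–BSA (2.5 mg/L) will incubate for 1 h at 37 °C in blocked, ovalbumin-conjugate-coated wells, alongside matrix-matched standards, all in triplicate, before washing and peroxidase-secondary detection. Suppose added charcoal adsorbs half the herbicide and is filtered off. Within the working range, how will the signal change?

We are measuring antibody left on the plate. Dissolved quinclorac competes with the coated conjugate, so removing herbicide lets more antibody bind there.

Could we have too much antibody to notice? At 2.5 mg/L, IgG is roughly 17 nM, or 33 nM in binding sites, equivalent to about 8 µg/L quinclorac before mixing. That can limit sensitivity at low concentrations, but we are within the working range, so the response isn't saturated. An hour need not achieve full equilibrium either, because the standards get the same time.

Could a related quinoline such as quinmerac be counted? We dosed only quinclorac into reconstituted water, and adsorption creates no analogues, so there is no meaningful source. Charcoal could adsorb antibody if it reached the wells, but we filter it off first.

We therefore expect the peroxidase signal to rise, and the matrix-matched curve to return about half the original concentration. Absorbance won't necessarily double, because the curve is sigmoidal against log concentration. As a rough example, with a slope factor of one, a sample starting at 50% of the zero-standard signal would rise to about 67%.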